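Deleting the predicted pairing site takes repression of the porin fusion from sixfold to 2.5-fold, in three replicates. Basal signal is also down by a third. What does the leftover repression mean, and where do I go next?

Your site probably accounts for part of the regulation, and my first guess for the rest is a second pairing site, which would be unsurprising for a porin mRNA. The basal drop is modest for a leader deletion and wouldn't itself explain repression, provided you compared each fusion with its own empty-vector control. It does hint that folding, stability or translation has changed, so use point mutations for the final mapping.

These are the possibilities, likeliest first:

- The sRNA also pairs elsewhere, or with what remains of the original site. Run the deleted sequence through IntaRNA, including the new junction and the coding portion of the fusion. Also look by eye for short matches to the same seed, allowing G-U pairs, even outside the ribosome-binding site. Mutate the best candidate alone and together with the first site.
- Part of the effect is indirect. Overexpressing an sRNA can alter porin transcription or induce other porin-repressing sRNAs through envelope stress. If the fusion uses its native promoter, swap in a constitutive one, and try lower or shorter sRNA induction.
- The sRNA affects growth or reporter output generally. An unrelated leader in the same vector will reveal this and give you the true baseline.

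The quickest next experiment is to test the full-length, deleted and unrelated fusions with empty vector, wild-type sRNA and a seed mutant, checking that the mutant accumulates normally. If the unrelated fusion also drops, deal with that general effect first. If only the porin fusions respond and the seed mutant loses the leftover repression, the same seed is probably pairing at a second site or with an upstream regulator. If the mutant retains it, look at another region of the sRNA or an effect on Hfq availability.

Then confirm the sites with compensatory changes, keeping clear of the Shine-Dalgarno sequence and start codon. If both use the same sRNA bases, compensate them singly and together, and test each reporter with both sRNAs. The seed mutation breaks both duplexes, so repairing just one may give little or no rescue even when that site is real. If no second candidate emerges, footprint the sRNA on both leaders with lead or RNase T1. You can publish a site confirmed by rescue even with some repression unexplained.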